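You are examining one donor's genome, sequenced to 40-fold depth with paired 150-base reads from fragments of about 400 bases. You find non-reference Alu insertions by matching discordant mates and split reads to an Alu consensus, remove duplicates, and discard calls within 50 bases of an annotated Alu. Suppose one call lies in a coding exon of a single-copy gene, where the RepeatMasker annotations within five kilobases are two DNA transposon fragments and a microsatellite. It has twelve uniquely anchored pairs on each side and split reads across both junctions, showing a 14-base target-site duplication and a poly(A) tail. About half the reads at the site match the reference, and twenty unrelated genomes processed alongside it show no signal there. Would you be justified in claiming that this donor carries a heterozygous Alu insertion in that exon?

With over a million Alu copies in the genome, my main concern is that reads from an existing element have been placed at the wrong locus. That usually happens when the anchors are themselves repetitive or a reference Alu lies nearby. Here the gene is single-copy, the pairs anchor uniquely on both sides, and no Alu is annotated within five kilobases, far beyond the reach of a 400-base fragment. The DNA transposon fragments are unrelated in sequence. A microsatellite could attract stray poly(A) reads, but it could not supply Alu sequence joined to the exon at two junctions.

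Could library preparation have joined an Alu fragment to this exon? Chimeras occur, but they are scattered events, and duplicate removal means I am not counting one repeatedly. I have twenty-four supporting pairs converging on one site. The junctions also show a 14-base target-site duplication and a poly(A) tail, the expected products of insertion by the LINE-1 machinery that Alu uses. Accidental ligation or an unrelated rearrangement would be very unlikely to imitate both. A reference error or systematic alignment problem should appear in at least some of the twenty genomes processed alongside this one, and it appears in none.

The genotype needs its own support. At 40-fold depth I expect about twenty reads from each chromosome copy, so a dozen anchored pairs per side is reasonable for one inserted allele. About half the reads match the reference, as a heterozygote predicts. Trace contamination or low-level mosaicism would give a much smaller inserted fraction, while a homozygote would leave almost no reads spanning the empty site. One sample cannot prove that the insertion was inherited, but I am not claiming that, or any particular effect on the protein.

PCR across the site would help recover the complete inserted sequence, but I do not need it to interpret evidence this consistent. I would report, with high confidence, that this donor carries a heterozygous Alu insertion in that exon.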